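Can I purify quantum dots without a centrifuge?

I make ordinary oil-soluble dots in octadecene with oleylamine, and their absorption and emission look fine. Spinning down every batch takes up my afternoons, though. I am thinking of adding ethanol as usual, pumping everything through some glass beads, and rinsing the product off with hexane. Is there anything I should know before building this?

Best answer: Load with methanol instead. Ethanol makes clumps that a centrifuge can pellet, but they won't stick to beads on their own. Under methanol, your oil stays separate and films over the beads, taking the dots along. Use nonporous, octadecyl-silanized ones.

Measure the volume needed to clear 99.5% of a dye injection. After loading, wash with about twice that much methanol, then half that measured volume of ethanol, which strips impurities harder. Stop sooner if the outlet glows. Finish with hexane.

Support comes from just one formulation, so look for coated beads in a vial under ultraviolet light beforehand.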